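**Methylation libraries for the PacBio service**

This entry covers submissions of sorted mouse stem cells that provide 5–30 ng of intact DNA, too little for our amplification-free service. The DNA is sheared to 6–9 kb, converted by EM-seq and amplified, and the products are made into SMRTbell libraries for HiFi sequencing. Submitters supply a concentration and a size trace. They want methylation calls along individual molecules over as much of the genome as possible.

Each HiFi read in this workflow descends from an original strand that passed through conversion with both PCR adapters still connected. The instrument can read a copy very accurately, but it cannot report a strand that broke before PCR. Conventional denaturation in 20% formamide at 85 °C lowers the yield of long libraries, most likely through heat damage. Adding cycles to reach the SMRTbell input mass merely recopies what remains. We therefore denature with more solvent and less heat.

1. **Elute in 6.6 µL after TET2/BGT protection and bead purification.** The small volume leaves room for formamide. Concentrate any larger eluate in full so that no templates are thrown away.
2. **Add 13.4 µL formamide.** This is the key change. At about 67%, it lowers the melting temperature by much more than the 5 °C reduction in the next step.
3. **Incubate for 10 minutes at 80 °C, then chill immediately.** Milder heating should spare more long strands, and rapid cooling limits reannealing.
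4. **Assemble the 100 µL deamination directly in the same tube.** Formamide falls to 13.4%, which APOBEC tolerates, so purifying beforehand would only risk losing DNA.
5. **Purify after deamination and amplify with KOD One.** The polymerase must copy long templates containing uracil.
6. **Select with 0.82–0.9 volumes of ProNex beads before SMRTbell preparation.** Short products would otherwise take up sequencing capacity.
7. **Review conversion and complexity.** Residual cytosines in an unmethylated control reveal falsely high methylation. Compare duplication and CpG coverage at the same depth, because total output does not count distinct molecules.

These conditions have had little validation across sample types and instruments. When establishing the service, changing enzyme formulation or reducing the deamination volume, process halves of one sample under each condition with the same PCR program. Do not expect long libraries from formalin-fixed submissions, whose DNA is already damaged.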